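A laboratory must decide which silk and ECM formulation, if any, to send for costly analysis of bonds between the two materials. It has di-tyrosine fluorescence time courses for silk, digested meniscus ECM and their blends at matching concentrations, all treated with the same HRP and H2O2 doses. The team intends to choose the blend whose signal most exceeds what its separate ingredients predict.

The choice depends on the prediction, so begin with an ECM-only reading:

F(t) = F(0) + G(t) − L(t).

Here G is fluorescence gained through crosslinking, and L is background lost during the reaction. Loss dominates for roughly ten minutes and increases with peroxide, so peroxide-free controls miss it. Subtracting F(0) leaves G − L, which lowers the prediction and inflates a blend's apparent excess.

Let tmin mark the averaged trace's minimum. If little further loss occurs,

E(t) = F(t) − F(tmin) ≈ G(t) − G(tmin).

This estimates the later gain, leaving earlier crosslinking unresolved. Measure tmin for every batch and concentration, because the supporting evidence is narrow.

With silk and blend gains S and B measured from time zero, the excess is

X = B − (S + E).

B may contain its own unknown loss. Therefore, rank the plateaus by both X and X + D, where D = F(0) − F(tmin) for the matching ECM. If the winner changes, the choice is unresolved. Even a consistent winner is only a candidate, since silk might simply reduce L.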